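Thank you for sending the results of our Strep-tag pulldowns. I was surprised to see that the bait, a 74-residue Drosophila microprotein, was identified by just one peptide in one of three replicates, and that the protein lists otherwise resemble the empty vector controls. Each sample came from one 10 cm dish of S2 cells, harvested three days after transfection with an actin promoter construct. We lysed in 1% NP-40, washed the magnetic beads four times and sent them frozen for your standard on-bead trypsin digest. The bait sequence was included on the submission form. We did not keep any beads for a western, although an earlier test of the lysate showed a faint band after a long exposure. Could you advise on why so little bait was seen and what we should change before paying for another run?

The likeliest explanation is that very little bait was present, given the faint western and the control-like protein lists. Poor capture is also possible. A 74-residue protein may yield only one or two usable tryptic peptides, but an abundant bait should give those consistently.

Before another run, I would suggest the following:

1. Blot equivalent amounts of input, pellet and unbound material from a pilot, alongside the beads. Use a Tricine gel, 0.2 µm PVDF and a short transfer. This separates poor expression, solubility and capture.
2. If expression is low, compare 48 and 72 hours, and try the tag at the other end or a GFP fusion for stability. A stable pool and three to five dishes per sample should also help.
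3. If bait stays in the pellet, try 1% DDM. If it remains unbound, use Twin-Strep, wash the cells well and block residual biotin with avidin.
4. Ask us to confirm that the tagged sequence was in the search database and to review its predicted peptides. Chymotrypsin or Glu-C may suit it better.

Please resubmit once a tenth of the beads gives a clear band on a short exposure, finishing with three detergent-free washes. Include a GFP-only control if you use the fusion. The present results do not rule out binding partners.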